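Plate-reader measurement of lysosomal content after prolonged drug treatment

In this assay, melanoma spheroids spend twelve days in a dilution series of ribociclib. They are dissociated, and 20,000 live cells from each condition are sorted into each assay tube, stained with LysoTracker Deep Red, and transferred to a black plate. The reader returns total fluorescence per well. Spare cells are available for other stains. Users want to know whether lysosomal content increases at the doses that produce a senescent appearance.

The fluorescence of a well arises from the number of stained cells multiplied by the average amount of dye in each, plus background. When intact spheroids are read after a few days of treatment, the amount of living tissue dominates. Deep Red labels their viable outer layers, and the total falls with dose much as ATP does, even if arrested cells brighten slightly.

In this assay every well receives 20,000 live cells, stained in suspension. Spheroid size has no bearing on that number, so the conventional reading applies, and a brighter well means more dye per cell.

1. Confirm cell counts and viability in a spare aliquot after staining, because unequal handling losses would distort the comparison.
2. Use the same dye concentration, volume, temperature, and loading time for every sample, because each affects uptake.
3. Prepare unstained cells from every condition. Senescent cells can be more autofluorescent, so each dose needs its own blank.
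4. Include a sample pretreated with bafilomycin A1. It blocks lysosomal acidification, so loss of signal shows that the staining depends on acidic compartments.
5. Read the live cells promptly at a single gain setting, keeping the brightest wells within the detector's linear range so that increases are not compressed.
6. Calculate fold change as (stained treated − unstained treated)/(stained vehicle − unstained vehicle). This removes background and sets the control to one.
7. Plot fold change against dose. If it rises to a plateau, fit an ascending sigmoid and report the dose halfway up as the EC50.
8. Test the spare cells for senescence-associated β-galactosidase and for failure to resume division after drug removal, because other stresses and direct drug accumulation can also enlarge lysosomes.

Report a reproducible rise as increased acidic compartment content per cell, and attribute it to senescence where the independent markers agree.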